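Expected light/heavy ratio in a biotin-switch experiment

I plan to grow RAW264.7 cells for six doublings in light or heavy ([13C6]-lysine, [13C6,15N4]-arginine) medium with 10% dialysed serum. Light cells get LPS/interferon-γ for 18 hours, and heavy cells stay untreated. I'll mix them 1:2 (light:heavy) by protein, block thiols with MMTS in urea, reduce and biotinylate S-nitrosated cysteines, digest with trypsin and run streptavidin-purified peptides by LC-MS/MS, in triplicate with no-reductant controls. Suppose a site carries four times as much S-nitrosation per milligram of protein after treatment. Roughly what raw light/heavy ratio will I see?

I start with the mixing: treated cells carry four times as much modification per milligram but supply half as much protein, giving 4 × 1/2 = 2.

Could incomplete labelling move that much? Six doublings leave at most about 1.6% of the original light protein in the heavy culture, and turnover lowers that further. The ratio would become roughly 4.03/1.97, or 2.05, which is negligible.

I also wonder about heavy arginine becoming proline, which diverts signal from the expected heavy peak. It would affect only proline-containing peptides, and a 10% loss would raise their ratio to roughly 2.2. Half the signal would have to disappear to reach 4, which is unlikely and would leave obvious satellite peaks.

Then there is background from incompletely blocked thiols, which would pull the ratio towards 0.5 for an unchanged protein. It would need to rival the basal signal to matter much. MMTS in urea should keep it low for a well-detected site, and the no-reductant controls would expose it.

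I therefore expect a raw light/heavy ratio of about 2. A site with unchanged S-nitrosation per milligram should read about 0.5, and dividing by that mixing baseline recovers the fourfold increase.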